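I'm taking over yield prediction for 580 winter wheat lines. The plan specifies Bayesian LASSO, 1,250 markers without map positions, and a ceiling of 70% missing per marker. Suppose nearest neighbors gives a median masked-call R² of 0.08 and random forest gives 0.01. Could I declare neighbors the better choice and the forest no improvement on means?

I'd be ranking tools on local detail when the job depends on an overall pattern. Rankings can flip between those levels. Perhaps faint signals accumulate, or perhaps mistakes repeated among similar individuals help to outline the pattern.

Masking would penalise every wrong wheat genotype, even an error shared by sisters that tells the yield model they're related. So I might discard the best predictor for coming second at a different task.

Neither claim would stand. The best genotype recovery needn't give the best predictions, and 0.01 doesn't mean useless: heavy missingness tends to bring both the lowest R² and the biggest improvement over means. I'll impute the whole panel each way, blind to yield and without rounding, add a mean-filled control, and fit the LASSO on matching, repeated folds. Correlation with withheld yields will determine which imputer I keep.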